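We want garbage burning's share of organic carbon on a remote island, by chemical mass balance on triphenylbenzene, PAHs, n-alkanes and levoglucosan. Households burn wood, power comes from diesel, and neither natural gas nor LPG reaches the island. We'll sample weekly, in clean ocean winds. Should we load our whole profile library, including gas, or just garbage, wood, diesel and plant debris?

A shorter list forces some contributions to zero, which misleads when a real signal then has to be credited elsewhere. In brain perfusion MRI, ignoring signal from cerebrospinal fluid inflates the neighbouring grey matter. Likewise, dropping even a tiny gas source can inflate garbage burning despite triphenylbenzene, probably because garbage inherits its PAHs.

But that requires gas exhaust on the filters. Nobody on your island burns it, and no town lies upwind, so zero is the right value.

Use the four local profiles. Gas belongs in the base run where it is burned, and you can leave it out. Fit your markers together and review the residuals as usual.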